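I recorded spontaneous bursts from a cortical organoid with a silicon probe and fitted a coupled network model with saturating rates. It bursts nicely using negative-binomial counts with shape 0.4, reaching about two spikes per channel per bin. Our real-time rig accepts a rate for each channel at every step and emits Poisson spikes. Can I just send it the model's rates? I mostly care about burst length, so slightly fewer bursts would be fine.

Expect bursts to stay frequent and get longer. Your extra variance sits mostly inside bursts, where it seems to end them: saturation mutes big counts, while stretches of zeros let activity collapse. Very sparse bursting is what you would expect after refitting under Poisson.

Keep your parameters and multiply each rate by an independent Gamma(shape 0.4, scale 2.5) draw per channel and bin. The rig then produces exactly your fitted distribution. The effect's size is unknown, particularly for organoids, so compare free-running burst lengths with and without the multiplier.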